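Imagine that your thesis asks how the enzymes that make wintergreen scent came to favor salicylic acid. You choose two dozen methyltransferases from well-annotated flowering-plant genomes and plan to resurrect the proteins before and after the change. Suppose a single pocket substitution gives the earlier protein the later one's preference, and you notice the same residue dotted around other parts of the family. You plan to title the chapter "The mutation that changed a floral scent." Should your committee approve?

Check where that substitution falls among all available homologs before you use the title. Until then, your word is "sufficient."

Why am I being so strict? Your mutant tells you what a substitution can do. Your belief about when it happened comes entirely from two dozen sequences and an inference. In these very enzymes, H150M reproduces an ancestral shift, but a more densely sampled reconstruction takes it off that branch. Both reconstructions give the shift, and the mutation works in either background, so neither agreement vouches for the date. Probably the few sampled descendants acquired the residue separately, and the reconstruction counted one early gain. Differences in alignment, tree or model could do it too, and no enzyme assay will tell you which.

So go back to the computer for some hours or days. Bring in every homolog you can find, transcriptomes included, and run exactly the same pipeline. Look at the posterior probabilities for your site in the earlier and later ancestors. Count how many times the residue arises. Next, run your original two dozen again, along with a few random subsets, and ask whether the placement tracks the sampling. Finally, try another reasonable tree or model.

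What if it moves? A workable approach is to rebuild both ancestors from the big collection and list their differences afresh, remembering that this list is inferred too. Start with changes within 10 Å of the substrate that most descendants retain. Those have bigger effects on average in this family, though one replacement accounts for most of that. You might save assays, you might miss a distant contributor, and the filter dates nothing.

Now choose your claim. If the substitution switches preference and stays put with one origin, write "a likely historical cause." If it moves to later branches, keep "sufficient" and test the new candidates. If it wanders, depends on the tree or model, or you lack the homologs to check, write "sufficient, with timing unresolved" and change the title.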